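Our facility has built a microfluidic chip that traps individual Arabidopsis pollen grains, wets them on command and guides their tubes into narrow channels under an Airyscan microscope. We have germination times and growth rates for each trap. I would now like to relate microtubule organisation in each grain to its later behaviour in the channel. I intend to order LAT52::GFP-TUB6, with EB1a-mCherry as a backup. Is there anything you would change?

I would replace both constructs. In Arabidopsis grains, tagged tubulin and EB1a give mainly cytoplasmic haze, which sharper optics are unlikely to fix. Fuse mEGFP to the N-terminus of the MAP4 microtubule-binding domain and express it from LAT52. That should show filaments from trap to channel.

Pick a moderately expressing stable line, which should retain normal germination, elongation and fertility, and confirm those traits. Reports from different groups are mixed, so before loading chips, check grains and tubes against immunostained wild-type pollen and drop any line with excessive bundles.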